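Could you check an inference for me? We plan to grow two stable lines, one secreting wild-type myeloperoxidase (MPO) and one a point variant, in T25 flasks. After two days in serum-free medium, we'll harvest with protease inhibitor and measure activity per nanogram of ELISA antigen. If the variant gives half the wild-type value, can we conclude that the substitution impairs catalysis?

Your product will sit in a reactive mixture before you examine it, so what you examine may differ from what was made. Crystallographers can meet this when, over weeks in wet solvent, a normally stable trifluoromethyl group becomes a carboxylic acid, by an uncertain route.

For MPO, the known culprit is hydrogen peroxide from cells and light-exposed medium. It irreversibly inactivates enzyme that the ELISA goes on counting. Lines differ in how much they lose, so your halved value could simply mean more damage.

Grow both in shaded complete medium with catalase, replacing it every 24 hours. Start near 0.5 µM and titrate until both ratios stop rising. Add 50 nM at harvest, then immunocapture the MPO and wash away the catalase before the activity assay. Only a gap that survives saturating catalase points to the enzyme itself.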